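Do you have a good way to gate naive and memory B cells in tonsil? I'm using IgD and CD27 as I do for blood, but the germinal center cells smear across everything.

Add CD38 and gate out the germinal center cells before you look at CD27. They are mostly IgD negative with variable CD27, so those two markers alone can't separate them from memory cells.

Start with live CD19 positive singlets, excluding CD3 and CD14, and plot IgD against CD38. Germinal center cells are IgD negative and CD38 high, while plasmablasts are brighter still for CD38, with high CD27 and reduced CD20. The IgD positive, CD38 high group contains transitional and activated or pre-germinal center cells, so keep it separate too.

Then take the CD38 negative to low cells and apply your usual plot. Naive cells are IgD positive and CD27 negative, unswitched memory cells are double positive, and conventional switched memory cells are IgD negative and CD27 positive. Keep the double negatives as their own population, because tonsil contains real CD27 negative memory cells, including an FcRL4 positive subset.

If you have another channel, add CD10. Germinal center cells are positive for both CD10 and CD38, which makes the boundary much easier to place when CD38 looks continuous. If it's still unclear, stain a separate aliquot for intracellular BCL6 and Ki-67 with a transcription factor buffer to check your surface gate. Your resting naive and memory gates should contain very few cells positive for either.

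Titrate CD38 on tonsil and use a bright fluorochrome, making sure the plasmablasts stay on scale. Set its boundary from the tonsil populations themselves, since naive cells express some CD38 and a fluorescence minus one control would put the cutoff too low. That control is more useful for CD27 and CD10.

Germinal center cells die quickly and then bind antibodies nonspecifically, which adds to the smear. Keep the suspension cold, filter it, and stain promptly with Fc block and a viability dye. Leave the scatter gate wide enough for blasts, and expect fewer germinal center cells after freezing.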